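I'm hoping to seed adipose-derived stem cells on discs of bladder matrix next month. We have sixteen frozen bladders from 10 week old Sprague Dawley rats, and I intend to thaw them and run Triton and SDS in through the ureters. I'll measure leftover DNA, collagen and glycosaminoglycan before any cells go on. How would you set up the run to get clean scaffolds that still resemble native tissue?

Snip the apex off every bladder first, so that detergent runs straight out. Then feed both ureters, with the pump at 3 ml/min, using 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours. Rinse extensively before seeding.

Letting the organ swell with detergent sounds more thorough, but for reasons still unsettled, it leaves two to three times as much DNA per wet weight and considerably less collagen and glycosaminoglycan. Opened bladders keep both near native amounts. Your discs don't require a closed organ, so open all sixteen.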